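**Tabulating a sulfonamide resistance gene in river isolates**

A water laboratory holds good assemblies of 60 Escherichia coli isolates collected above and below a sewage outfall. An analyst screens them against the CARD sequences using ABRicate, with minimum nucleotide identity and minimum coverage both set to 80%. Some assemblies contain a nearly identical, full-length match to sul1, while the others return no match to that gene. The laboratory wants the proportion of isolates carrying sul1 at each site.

The proportions can be calculated directly. At each site, divide the number of isolates with a sul1 match by the number screened, counting each isolate once, and attach a binomial confidence interval.

Whether a blank entry needs more investigation depends on the rule that produced it. CARD's own program, the Resistance Gene Identifier (RGI), applies a separate bitscore cutoff to each gene. Some cutoffs are tight enough that a complete protein with 99% identity is labelled Loose and omitted by default. Negative calls from that program should be checked by including Loose hits, examining identity and coverage, and comparing with a second tool.

This analyst used ABRicate, which searches CARD's sequences with BLAST and does not apply those cutoffs. Its hits are already judged by identity and coverage, and a sul1 variant with a few substitutions would pass both thresholds comfortably. There is no hidden Loose category to recover.

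The report should describe the remaining isolates as "sul1 not detected" and state the program version, database date and both thresholds.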